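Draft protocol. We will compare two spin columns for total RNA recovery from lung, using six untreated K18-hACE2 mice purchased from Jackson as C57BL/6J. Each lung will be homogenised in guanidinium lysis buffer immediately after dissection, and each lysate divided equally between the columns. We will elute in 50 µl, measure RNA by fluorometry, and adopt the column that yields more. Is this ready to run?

Comments. RNA degradation is the familiar hazard, but immediate lysis in guanidinium deals with it.

These animals also bear one strain's name despite descending from two, so they may differ at loci assumed to be uniform. K18-hACE2 mice can carry intact Nnt in place of the C57BL/6J deletion, probably from their SJL/J ancestors. Assigning their background or predicting NNT protein would require individual genotypes.

To bias a comparison, though, genotype must differ between its sides. Here both columns receive the same lysate. Some mice may well be carriers, but that cannot favour either column, so proceed as drafted.

1. Mix each lysate and divide it equally.
2. Elute both halves in 50 µl and measure them.
3. Compare yields within each mouse, and choose the better column.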